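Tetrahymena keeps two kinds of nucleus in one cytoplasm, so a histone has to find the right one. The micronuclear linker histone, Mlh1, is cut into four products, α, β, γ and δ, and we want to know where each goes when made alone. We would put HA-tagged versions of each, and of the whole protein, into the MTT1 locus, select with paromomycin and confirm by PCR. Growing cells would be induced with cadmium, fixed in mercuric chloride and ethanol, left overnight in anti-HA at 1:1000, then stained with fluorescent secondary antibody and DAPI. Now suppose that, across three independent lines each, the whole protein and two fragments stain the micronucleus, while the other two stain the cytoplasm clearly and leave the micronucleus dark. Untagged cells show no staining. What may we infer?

My first question is whether the two dark micronuclei simply reflect too little protein. Cadmium drives MTT1 strongly, but isolated fragments could be unstable. Yet these fragments stain the cytoplasm clearly, while untagged cells are blank. The micronucleus is tiny, so importing even a modest share of that material should make it bright. Low abundance does not explain this pattern.

Next I consider what the handling does. Mercuric chloride and ethanol precipitate protein and permeabilise the cell, so they could bury an epitope in compact chromatin or let loosely bound protein escape during the overnight incubation. But three tagged constructs stain that same nucleus after identical treatment, so antibody gets in and HA survives. An artefact would have to remove or hide nearly all the nuclear signal of just two fragments while sparing their cytoplasmic signal. That is unlikely, although I could miss a small, weakly bound pool. DAPI comes last and merely locates the nuclei.

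Cadmium also stresses cells, and overexpression might saturate import. However, saturation should give a stained micronucleus plus cytoplasmic overflow, and the whole protein arrives under the same induction. Paromomycin selection may leave different copy numbers, but agreement across three lines makes that a poor explanation. The short HA tag carries no basic import signal of its own.

I would infer that two fragments are each sufficient to accumulate in the micronucleus when expressed separately, whereas the other two are not and remain largely cytoplasmic in growing cells. This suggests that the latter normally arrive as part of the precursor and are released by cleavage inside. The staining does not establish that order, or separate direct import from retention or transport with a partner, including native Mlh1, but the difference in localisation can be taken as real.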